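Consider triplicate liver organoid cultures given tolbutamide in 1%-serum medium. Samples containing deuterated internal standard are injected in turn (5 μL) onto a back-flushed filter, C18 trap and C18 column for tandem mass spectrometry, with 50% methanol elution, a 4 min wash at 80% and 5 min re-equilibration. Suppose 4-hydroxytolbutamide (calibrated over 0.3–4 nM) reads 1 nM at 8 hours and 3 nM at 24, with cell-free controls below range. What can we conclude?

Both readings lie within the calibrated range. A 5 μL injection contains 5 fmol of metabolite at 1 nM and 15 fmol at 3 nM, far below the capacity of a C18 trap. The deuterated standard should largely correct for recovery and ion suppression, while back-flushing limits debris from the low-serum medium.

Carryover deserves sizing because samples run in succession. Producing a false 1 nM reading after a 3 nM sample would require about a third of the earlier injection to reappear, or a quarter after the top calibrator. For a small, moderately polar compound that elutes in 50% methanol and then faces four minutes at 80%, carryover of roughly 1% or less is more plausible. That adds at most about 0.04 nM. Parent tolbutamide may be far more concentrated, but it is 16 mass units lighter, and the cell-free controls show that residual parent, impurities and non-cellular oxidation together contribute less than 0.3 nM.

Depletion or declining activity could flatten the time course. However, accumulation averages 1 nM over the first 8 hours and 2 nM over the next 16, or about 0.125 nM per hour in both intervals. At a typical micromolar dose, this product represents well under 1% of the substrate.

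The organoids therefore convert tolbutamide to 4-hydroxytolbutamide, consistent with functional CYP2C9 if they are human, and net release is approximately steady over 24 hours at 0.125 pmol per mL of medium per hour. Comparison with other liver models would require normalising for medium volume and cell number.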